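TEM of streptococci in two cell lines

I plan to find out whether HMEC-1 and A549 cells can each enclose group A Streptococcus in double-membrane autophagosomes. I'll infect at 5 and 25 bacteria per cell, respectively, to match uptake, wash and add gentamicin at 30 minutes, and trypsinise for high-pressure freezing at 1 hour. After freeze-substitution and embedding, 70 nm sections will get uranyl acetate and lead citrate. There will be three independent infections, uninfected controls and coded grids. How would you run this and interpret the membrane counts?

I picture a coccus entering during the first half hour, damaging its endosome and attracting autophagy machinery. By one hour it has been inside for roughly 30–60 minutes. Autophagosomes can form in about ten minutes once triggered, so some enclosure should be visible, although it may peak later. A slower line could look negative, which limits what absence means without undermining a positive finding.

The host then spends several minutes in trypsin and a centrifuge. Detachment can stimulate autophagy, but such brief handling is unlikely to wrap many bacteria afresh or remove existing wrappers. I would keep it short and matched, freezing immediately so that cells don't wait in a pellet.

I would run it as planned, sampling cells systematically and scoring roughly 100 intracellular bacterial profiles per line per infection as cytosolic, single-membrane, partly wrapped, double-membrane or unresolved. I would exclude the bacterial envelope, count each shared vacuole once and check convincing examples in adjacent sections, since cups can resemble closed rings. Reproducible double-membrane enclosures would show that a line can do it. Finding none would mean only that none were detected at one hour, and I would examine about three hours before suggesting inability.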